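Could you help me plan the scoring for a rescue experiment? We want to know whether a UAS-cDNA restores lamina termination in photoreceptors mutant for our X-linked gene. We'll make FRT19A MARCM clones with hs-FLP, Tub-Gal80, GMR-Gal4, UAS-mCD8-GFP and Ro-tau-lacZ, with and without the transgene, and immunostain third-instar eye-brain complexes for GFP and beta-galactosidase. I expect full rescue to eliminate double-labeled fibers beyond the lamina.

The usual approach is to count lobes with double-labeled fibers past the lamina, but that can make complete rescue look like failure. Bolwig's nerve normally runs beyond the lamina, carries Ro-tau-lacZ signal, and is GFP-positive in your system despite Tub-Gal80. I would proceed this way.

1. Prepare wild-type clones alongside the mutant and rescue groups. Even normal animals send a few R2-R5 axons into the medulla near the nerve, so zero is the wrong target.
2. Capture the disc, stalk and lobe in one image set.
3. Find and exclude the nerve before scoring. Look for the bundle that comes from the mouth hook region and crosses the disc with no cell bodies there. Keep the preparations in which it stains.
4. Accept an axon only when you can connect it to a GFP-positive cell body in the disc. Identify R2-R5 by Ro-tau-lacZ, and add nuclear Senseless staining to recognize R8.
5. Calculate the fraction of accepted R2-R5 axons that pass the lamina in each group.

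Conclude that the transgene rescues targeting if it lowers that fraction from the mutant level toward the wild-type baseline.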